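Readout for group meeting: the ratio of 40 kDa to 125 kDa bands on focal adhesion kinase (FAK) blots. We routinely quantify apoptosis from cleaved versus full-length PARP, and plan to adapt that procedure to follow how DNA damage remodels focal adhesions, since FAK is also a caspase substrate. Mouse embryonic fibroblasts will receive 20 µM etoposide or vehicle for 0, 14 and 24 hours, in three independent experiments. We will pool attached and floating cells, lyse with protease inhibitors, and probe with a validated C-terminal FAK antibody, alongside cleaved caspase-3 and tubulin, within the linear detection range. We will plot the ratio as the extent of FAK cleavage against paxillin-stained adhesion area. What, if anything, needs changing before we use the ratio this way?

The ratio measures cleavage only if the 40 kDa band comes from cutting the 125 kDa protein. Protease inhibitors limit cutting after lysis, linear detection deals with saturation, and pooling retains the dying cells. Unequal transfer of the two sizes should mainly rescale the ratio, leaving it usable as a relative index.

The antibody needs more thought. Validation establishes that it recognises FAK's C-terminus, but the FAK gene also produces that region as a separate protein, FRNK, from an internal promoter. FRNK runs at about 41 to 43 kDa and can be expressed in fibroblasts. Even a perfectly specific antibody could therefore report a 40 kDa band without any cleavage, a complication that the PARP procedure was not built to handle.

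Vehicle and zero-hour lanes would reveal basal FRNK, but not whether etoposide changes it. Besides activating caspases, etoposide arrests growth and alters transcription, so FRNK could shift over 14 to 24 hours. Cleaved caspase-3 would show that apoptosis is occurring without identifying the band. Moreover, FRNK itself displaces FAK from adhesions, so it could produce a convincing correlation with paxillin area. Its contribution here is unknown, and the band's origin needs testing.

Pooling also has a second effect. Floating cells are expected to carry much of the cleaved FAK, whereas paxillin area comes only from attached cells. The plot could therefore track the proportion of detached cells even if FAK remained intact in every cell imaged.

Two changes are needed before the ratio is labelled cleavage. First, add etoposide with a pan-caspase inhibitor such as Q-VD-OPh, and count only the inhibitor-sensitive increase in the 40 kDa signal as caspase-dependent cleavage. Second, lyse attached and floating cells separately, and plot the attached-cell value against adhesion area.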